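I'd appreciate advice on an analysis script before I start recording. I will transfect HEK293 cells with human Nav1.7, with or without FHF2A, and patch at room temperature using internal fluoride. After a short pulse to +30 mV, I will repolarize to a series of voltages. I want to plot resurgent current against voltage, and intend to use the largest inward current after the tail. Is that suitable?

Yes, that rule suits your experiment. It causes trouble with human Nav1.9 in HEK293 cells, where repolarization brings on a slow, lasting current whether or not an FHF is present. A peak search can mistake that for resurgence, so early and late currents have to be reported separately.

You are expressing Nav1.7. With FHF2A, it gives a small delayed peak at around 10 ms that decays and is absent without FHF2A. That peak is the resurgent current you want.

Have the script subtract linear leak, estimated at voltages where the channels are closed. Begin the search once the tail has subsided, and take the largest inward current at each repolarization voltage. Because the signal is small, glance at the selected points to make sure they sit on the hump and are not noise spikes. Divide each amplitude by the same cell's peak transient current to allow for differences in expression.

Process the cells without FHF2A identically, and plot both groups against voltage using the peak after the tail, just as you proposed.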